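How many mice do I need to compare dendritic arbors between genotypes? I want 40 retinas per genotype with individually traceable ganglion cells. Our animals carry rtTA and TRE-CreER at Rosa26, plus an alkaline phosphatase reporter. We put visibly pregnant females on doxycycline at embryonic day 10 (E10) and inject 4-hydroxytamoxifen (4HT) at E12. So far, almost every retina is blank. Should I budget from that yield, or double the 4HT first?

Best answer: Fix the doxycycline schedule before budgeting, because your yield probably reflects a promoter that no longer responds. Left idle through early development, the Tet promoter can lose inducibility, and starts after about E5 give few or no cells. Extra 4HT cannot activate CreER that was never made. Epigenetic silencing is the likely explanation, though it is inferred.

Check plugs and begin doxycycline around E3, within E2–E4. A reasonable, unoptimized pilot is 1 mg/mL in drinking water until a day after 4HT. Hold that fixed while titrating one intraperitoneal 4HT injection at E12. Include doxycycline-only litters for background, and positive controls given doxycycline from conception plus 4HT. Starting that early is less suitable for the experiment itself, since it allows some recombination without 4HT.

Score retinas as blank, sparse (1–50 cells), or denser. Take the best regimen's traceable fraction, p, and collect at least 40/p retinas per genotype across several litters. Even good regimens leave about a third blank. If p were 0.5, you would need 80 per genotype.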